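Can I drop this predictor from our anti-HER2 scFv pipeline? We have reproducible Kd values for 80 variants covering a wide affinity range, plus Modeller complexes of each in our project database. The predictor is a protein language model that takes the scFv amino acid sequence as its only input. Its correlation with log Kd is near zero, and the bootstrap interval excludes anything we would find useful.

Yes, drop it for ranking affinity in this series. A poor benchmark can be misleading when a score reads modeled coordinates, because the result then depends on the program that built them. That is when you would try another builder, such as Rosetta, before deciding. Your predictor reads only sequence, so the Modeller complexes never entered the calculation, and rebuilding them would leave every prediction unchanged. With reliable measurements, a wide range and that interval, your reading of the result stands.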